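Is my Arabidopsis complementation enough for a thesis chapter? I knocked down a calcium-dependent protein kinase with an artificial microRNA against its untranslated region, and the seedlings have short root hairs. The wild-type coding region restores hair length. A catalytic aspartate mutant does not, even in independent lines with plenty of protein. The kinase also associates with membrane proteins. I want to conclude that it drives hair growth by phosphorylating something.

**Best answer:** That conclusion is still open. All your mutant lines carry the same substitution, so if it distorts the protein or loosens a membrane partner, they will all fail whether or not phosphorylation matters. Mutating the nearby lysine could mislead you in the same way.

Use the calcium switch to get a different kind of inactive protein. Substitute individual calcium-contacting residues in the EF hands, keeping each change minimal. The hands contribute unequally, so assay the candidates with and without calcium and keep those that really are inactive. If the partner-binding region is separable, also express it intact without the kinase domain.

Transform the knockdown, choose lines with matched protein levels, and record kinase activity next to hair length for each variant.

A single inactive variant with normal hairs counts for more than several with short hairs, and argues that phosphorylation is unnecessary. Check it carefully for leftover activity, and try the fragment in a null plant. If nothing inactive rescues, write that the results support a catalytic role without establishing it.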